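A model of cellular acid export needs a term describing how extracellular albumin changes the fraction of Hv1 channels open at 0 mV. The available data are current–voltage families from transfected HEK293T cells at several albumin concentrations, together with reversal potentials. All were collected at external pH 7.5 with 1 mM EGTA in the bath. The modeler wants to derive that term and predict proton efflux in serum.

Ordinarily one would fit these curves directly, but their baseline is already shifted. Current follows I = Gmax·P·(V − Vrev), with relative open probability P = 1/[1 + exp(−zF(V − V½)/RT)]. Albumin raises P by lowering the midpoint V½. EGTA alone lowers V½ about 40 mV, leaving albumin essentially no further shift, so the fitted dependence misleadingly approaches zero. Therefore, remeasure V½ at each concentration without chelator and calculate P at 0 mV. Before modeling that dependence as binding, check the zinc-resistant H140A mutant, S3–S4 loop mutants and FRET.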